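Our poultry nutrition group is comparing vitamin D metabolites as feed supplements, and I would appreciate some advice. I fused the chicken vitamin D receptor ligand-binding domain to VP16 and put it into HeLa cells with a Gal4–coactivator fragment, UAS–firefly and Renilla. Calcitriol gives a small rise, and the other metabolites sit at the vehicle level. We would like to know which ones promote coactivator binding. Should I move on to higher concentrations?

Try supplying RXR before raising the doses. Your receptor pairs with RXR, as FXR does, and FXR can miss real recruitment in this format when RXR is left out, even though Gal4 handles DNA binding. A powerful ligand does not reliably make up for it. Whether the chicken vitamin D receptor behaves likewise is uncertain, so let a small plate decide.

1. In 96-well format, combine 50 ng firefly reporter, 5 ng receptor fusion, 5 ng coactivator fusion and 1 ng Renilla per well.
2. Add RXRα plasmid lacking Gal4 and VP16 at, say, 0, 2, 5 and 10 ng, topping up with empty vector.
3. The next day, give each mix vehicle, calcitriol or a weaker known agonist, and read after 24 hours.
4. Divide each treated firefly/Renilla ratio by its own mix's vehicle ratio. Look at the baselines too, since RXR may shift them.
5. Swap the receptor fusion for empty VP16 while retaining RXR, to verify that induction needs your receptor.

If RXR helps, compare all metabolites at the lowest amount that works consistently.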